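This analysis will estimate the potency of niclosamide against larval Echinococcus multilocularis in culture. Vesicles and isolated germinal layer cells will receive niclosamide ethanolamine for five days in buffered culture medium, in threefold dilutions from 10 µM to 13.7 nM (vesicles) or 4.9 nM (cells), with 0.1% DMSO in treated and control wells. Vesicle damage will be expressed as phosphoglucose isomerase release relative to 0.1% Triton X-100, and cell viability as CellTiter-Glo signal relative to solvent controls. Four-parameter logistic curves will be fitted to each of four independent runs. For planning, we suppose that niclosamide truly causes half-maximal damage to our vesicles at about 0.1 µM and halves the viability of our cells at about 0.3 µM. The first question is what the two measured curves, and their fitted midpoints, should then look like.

Once the salt dissolves, your cells meet niclosamide and ethanolamine separately. Ethanolamine reaches only 0.1–0.3 µM at the midpoints and 10 µM at most. It is an ordinary phospholipid precursor, cannot shift buffered pH at these levels, and would need roughly millimolar concentrations to do harm, so I would dismiss it.

Niclosamide enters membranes and uncouples mitochondria within minutes, so a cell can lose ATP before it dies. That could put the CellTiter-Glo midpoint too low in a short assay. Over five days, however, cells unable to maintain ATP should mostly have died, leaving only a modest bias. Vesicles likewise have time to lose integrity and release phosphoglucose isomerase.

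You should see two opposing sigmoids against log concentration. Vesicle release should rise from near background at 13.7 nM, pass its midpoint near 0.1 µM and level off by roughly 1 µM. Its plateau may lie below the Triton value, so leave the top free in the fit. Cell signal should start near 100%, fall through half near 0.3 µM and approach its floor at a few micromolar. Both series bracket their midpoints, so the fits should return about 0.1 and 0.3 µM.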